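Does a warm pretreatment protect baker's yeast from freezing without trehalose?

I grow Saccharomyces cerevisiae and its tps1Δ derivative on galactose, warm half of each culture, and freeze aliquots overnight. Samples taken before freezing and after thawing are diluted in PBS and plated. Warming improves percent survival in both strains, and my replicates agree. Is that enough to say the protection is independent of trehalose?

Best answer: First find out whether your mutant survives the dilution tubes. Trehalose-deficient Candida albicans can die within 20 minutes in PBS, apparently from hypoosmotic shock. That may not hold for your yeast, but it is easy to check.

Percentages won't necessarily rescue you. With d as the fraction surviving dilution:

Measured survival = true survival × d(thawed) / d(unfrozen).

Freezing and warming could each change d, creating or hiding protection equally in every replicate.

1. Take both strains, warmed and unwarmed, before and after freezing. Dilute each sample into PBS, fresh galactose medium and sterile 1 M sorbitol.
2. Hold for 20 minutes, or your longest handling time, and plate.
3. Divide each count by its medium count. Look for losses that vary with strain or treatment.
4. Unless PBS leaves recovery unaffected throughout, repeat the freezing experiment using sorbitol for all dilutions and washes of both strains, provided it gave good recovery. Plate promptly.

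Use prototrophs with matched markers, and a freeze mild enough to reveal either better or worse mutant survival. Base your claim on those counts.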